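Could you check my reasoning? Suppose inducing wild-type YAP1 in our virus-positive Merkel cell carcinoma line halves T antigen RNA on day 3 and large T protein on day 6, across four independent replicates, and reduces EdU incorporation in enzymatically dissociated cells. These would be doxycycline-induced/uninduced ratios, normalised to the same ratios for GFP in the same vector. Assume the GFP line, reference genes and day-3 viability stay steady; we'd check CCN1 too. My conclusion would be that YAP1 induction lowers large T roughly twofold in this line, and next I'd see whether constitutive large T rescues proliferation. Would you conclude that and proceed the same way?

Doxycycline or the burden of expressing a transgene could each lower T antigen, but your GFP line shares the drug and the vector and stays steady. A shifting denominator could mimic a halving, but the reference genes are stable and the protein gives a separate measurement in agreement. Selective death of cells rich in T antigen is harder to exclude at day 6, yet the RNA has already fallen by day 3, when viability is intact. Four independent replicates make a single odd culture an unlikely explanation.

YAP1 can also change how these cells adhere and clump, which could distort EdU scoring in intact aggregates. Dissociating them deals with that counting problem. A more plausible alternative is that YAP1 slows the cycle or shifts cell identity first, and T antigen falls as a consequence. That would make the effect indirect, but your statement would still hold, because you claim only that induction lowers large T in this line. Had nothing changed, the worry would have been inactive YAP1, which CCN1 addresses.

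The rescue is a useful next step because it asks whether the fall matters for proliferation. If maintaining large T restores EdU incorporation, measured against the same cells uninduced, that supports its loss contributing to the arrest, although abundant large T could also override a separate brake by binding RB. If it fails, large T alone is insufficient under those conditions. That would leave room for small T, which comes from the same early transcription unit, or for an effect of YAP1 independent of the virus. These possibilities limit how far you can interpret the rescue, but none undermines the measurement that motivates it or needs settling beforehand.

On those results, I would also conclude that YAP1 induction lowers large T roughly twofold in this line, and I would go on to the constitutive large T rescue.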